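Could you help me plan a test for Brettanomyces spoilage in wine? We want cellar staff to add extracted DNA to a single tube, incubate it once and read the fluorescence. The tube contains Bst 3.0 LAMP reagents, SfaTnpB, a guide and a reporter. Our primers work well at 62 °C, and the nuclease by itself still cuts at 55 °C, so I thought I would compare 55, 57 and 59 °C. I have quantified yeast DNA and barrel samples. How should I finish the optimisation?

Search downward from 55 °C. Activity in a nuclease-only tube does not guarantee signal in the complete mixture, and your compromise range may give none. Your optimum is more likely around 46–48 °C. LAMP is weaker there, but a little product suffices because every activated enzyme cleaves many reporters.

1. Test the whole mixture every two degrees from 42 to 54 °C, pairing roughly 1,000 target copies with water blanks. The lowest two settings are exploratory.

2. Compare blank-subtracted reporter signals. Keep a bright condition even if its gel lane is empty.

3. Add primers, polymerase, both or neither to cleavage reactions containing equal heat-inactivated amplicon. If you see inhibition, try primers at a third and the remaining LAMP reagents at 70%, with 250 nM nuclease, 750 nM guide and 250 nM reporter.

4. Retest the cooler settings on serially diluted DNA. Choose the one with the lowest repeatable detection limit at 40 minutes and negative blanks.

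5. Compare barrel extracts and related yeasts with qPCR, since your primers may misprime when run this cool.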